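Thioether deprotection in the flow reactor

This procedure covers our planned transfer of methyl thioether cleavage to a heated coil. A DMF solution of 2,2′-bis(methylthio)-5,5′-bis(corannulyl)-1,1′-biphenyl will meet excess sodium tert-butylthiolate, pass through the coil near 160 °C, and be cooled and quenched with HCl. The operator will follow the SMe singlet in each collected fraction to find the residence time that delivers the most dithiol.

1. Treat disappearance of SMe as a measure of conversion only. In batch, an hour at 160 °C followed by HCl turns this substrate mainly into 2,8-bis(corannulyl)dibenzothiophene, which has lost one sulfur. Whether flow conditions do the same is unsettled, so begin by identifying the product.

2. Record a high-resolution MALDI spectrum of a quenched fraction before optimizing. This step matters most, because all three candidate products lack SMe and share their symmetry and aromatic coupling pattern.

3. Subtract the product mass from the starting mass to count the sulfurs. A difference of 28.031 indicates dithiol, 30.047 indicates cyclic disulfide, and 62.019 indicates dibenzothiophene.

4. Examine the isolated product by NMR, since a fragment ion could mislead you. A finely split bay signal at δ 8–9 in CDCl₃ supports the dibenzothiophene without proving it.

5. If a sulfur is missing, try a cooler coil or shorter residence time first. Measure the mass again, because neither is a proven remedy.

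6. Pool fractions for dithiol chemistry only once their product is confirmed to contain both sulfurs.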